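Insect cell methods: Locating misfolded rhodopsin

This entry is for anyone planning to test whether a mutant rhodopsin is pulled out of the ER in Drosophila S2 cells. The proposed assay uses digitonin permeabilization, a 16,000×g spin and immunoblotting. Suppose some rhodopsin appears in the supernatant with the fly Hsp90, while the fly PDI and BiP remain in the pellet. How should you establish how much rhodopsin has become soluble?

In digitonin-treated mammalian cells, this supernatant can retain small membranes and their cargo even though PDI and BiP have pelleted. Treat that as a risk in fly cells, and test for it directly.

1. Reserve a sample of the first supernatant. Its rhodopsin signal sets a ceiling on the free protein extracted.
2. Give the rest 30 minutes at 100,000×g and 4°C, then collect pellet and supernatant. This is the essential step, since small membranes need the greater force to sediment.
3. Blot equal cell equivalents for rhodopsin, your usual markers and the fly counterpart of ERGIC-53. PDI and BiP are blind to membranes that do not contain them. Verify the new antibody on S2 lysate, because a blank lane means nothing if it cannot recognize the fly protein.
4. Look for Hsp90 alone among the markers in the cleared sample. This shows that soluble protein stayed while detectable membranes left.

Return to one spin for this condition if rhodopsin stays in solution as the membrane marker clears. If an appreciable amount pellets, measure it only in the cleared supernatant.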